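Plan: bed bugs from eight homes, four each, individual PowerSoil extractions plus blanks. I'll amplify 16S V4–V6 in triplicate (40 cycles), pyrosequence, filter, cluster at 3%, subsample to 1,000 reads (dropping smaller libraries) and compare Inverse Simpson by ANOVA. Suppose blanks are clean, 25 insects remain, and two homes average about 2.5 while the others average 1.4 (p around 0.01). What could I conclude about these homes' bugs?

Let's follow the bacteria in one bug. Most are resident symbionts, chiefly Wolbachia and often a gammaproteobacterium, whose numbers shift as the host matures, feeds and starves. Then we put the bug in a vial. For minutes or hours, they sit in a living host that routinely goes days between meals, so little changes. Freezing or ethanol stops growth, and bead beating releases their DNA. Weeks of starvation, or days dead and warm, could change the community, but ordinary prompt preservation should capture what was there in the home.

Next, their DNA is amplified and sampled. Could deeper libraries simply look more diverse? We have cut every library to 1,000 reads, and Inverse Simpson is one over the sum of squared proportions. A missed taxon at 0.1% contributes a millionth to that sum, whereas moving from 1.4 to 2.5 means lowering it from about 0.71 to 0.40. Depth cannot plausibly do that.

Could we just be watching the two symbionts trade places? An 83:17 split gives about 1.4, so their balance matters. But two taxa can reach only 2.0, even at 50:50. A bug scoring 2.5 must have at least roughly a tenth of its reads outside its top two clusters. Symbiont balance could therefore explain much of the gap, though not all, and clean blanks argue against reagents supplying the remainder.

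We can conclude that diversity differs among homes, with the sampled bugs from these two having more diverse 16S profiles, in the sense of being less dominated by one taxon. They hold about 2.5 effective taxa against 1.4, so both communities are still very simple. That does not establish more species in total or an effect of the house itself, since housemates share ancestry and feeding history. Our taxon table will show which bacteria make the difference.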